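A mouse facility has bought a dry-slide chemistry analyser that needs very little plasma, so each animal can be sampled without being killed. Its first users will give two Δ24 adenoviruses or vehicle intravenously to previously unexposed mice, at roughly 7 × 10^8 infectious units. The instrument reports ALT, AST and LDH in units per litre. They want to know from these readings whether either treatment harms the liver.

Start with what a reading represents. Damaged cells release enzyme, and the body clears it. In a simple model, the excess activity E above baseline follows

dE/dt = R(t) − kE,

where R is the release rate and k is the clearance constant. Once release stops, E decays exponentially. Any analyser therefore reports only recent damage.

Here, release has two components:

R(t) = a × early(t) + b × late(t).

The early term is probably driven by incoming capsids and tracks the death of Kupffer cells, the resident liver macrophages, which can begin within an hour. The late term is linked to hepatic viral gene expression, develops over days and can be life-threatening.

A sample at 12 hours mostly reflects a, since late injury has yet to develop. A sample at 48–72 hours mostly reflects b, since early enzyme has largely cleared. One normal reading leaves the other term unknown. **Two unknowns require both sampling times.**

The procedure follows from this.

1. Sample every mouse, vehicle included, at about 12 hours and at 48–72 hours, within approved blood volumes.
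2. Because the early term concerns capsids, log physical particles as well as infectious units.
3. Because different cells are dying, read ALT and AST for hepatocytes and LDH as a nonspecific Kupffer cell indicator.
4. Analyse the times separately by one-way ANOVA, followed by Dunnett's test against vehicle or Tukey's between vectors.
5. Corroborate with signs at 10–30 minutes, weight and condition through 72 hours under preset humane endpoints, and ideally 12-hour Kupffer cell flow cytometry in additional animals. Reporter brightness cannot substitute for either term.

For some Δ24 vectors in BALB/c mice, b appears negligible, but findings vary between laboratories. Nor is 12 hours a proven peak. Trace your own curve against vehicle at 6, 12, 24, 48 and 72 hours.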